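**Handout: predicting a misleading result**

A plant recorded where forest, grassland and cropland all score low might seem to dislike all three. But scores from merged land cover maps also measure agreement among their sources. Where those conflict, the score is split among classes, creating apparent avoidance.

An animal whose brain activity seems to propagate weakly may likewise just have had fewer neurons imaged. With a fixed subset of cells and slow frames, the regression used to estimate propagation runs low. Each number answers to a second quantity that nobody meant to compare.

**Exercise**

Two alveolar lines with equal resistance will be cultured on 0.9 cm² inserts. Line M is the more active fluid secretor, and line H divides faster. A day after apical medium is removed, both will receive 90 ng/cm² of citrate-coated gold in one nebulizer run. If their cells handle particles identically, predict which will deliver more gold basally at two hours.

**Solution**

Look for a trait that differs between groups and can alter the outcome independently, since it will be misread as the trait being tested. Secretion qualifies. Surface liquid depth takes the place of map disagreement or neuron count, and basal gold is the score. If M builds a deeper layer, its particles will be more dilute and have farther to go. H will probably lead, inviting the false conclusion that its cells transport faster. The size of the gap cannot be calculated reliably.

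Because depths can differ severalfold, measure them at exposure time on about ten spares per line, without rinsing. Depth in µm equals 10 × volume (µL) / area (cm²), so 4.5 µL would mean 50 µm. Use confocal imaging below 10 µm, and add the nebulized liquid. At 2 and 24 hours, analyse surface liquid (two rinses), cells and basal medium separately. A liquid effect should show as apical retention in M, followed by catching up.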